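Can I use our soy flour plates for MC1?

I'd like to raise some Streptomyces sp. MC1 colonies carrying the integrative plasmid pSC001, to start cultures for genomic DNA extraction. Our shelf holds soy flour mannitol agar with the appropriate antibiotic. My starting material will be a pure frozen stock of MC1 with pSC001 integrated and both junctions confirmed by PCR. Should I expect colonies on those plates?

Best answer: Growing on an agar and acquiring a plasmid on it are separate things. Mating MC1 with E. coli carrying pSC001 gives plasmid-bearing colonies on casein starch agar but none on soy flour mannitol, even though MC1 grows there. That is why first matings with new isolates should compare media as well as donors.

Your stock already has the plasmid in its chromosome, so no transfer has to happen on your plates. Streak it on the agar you have and start your cultures from the colonies.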